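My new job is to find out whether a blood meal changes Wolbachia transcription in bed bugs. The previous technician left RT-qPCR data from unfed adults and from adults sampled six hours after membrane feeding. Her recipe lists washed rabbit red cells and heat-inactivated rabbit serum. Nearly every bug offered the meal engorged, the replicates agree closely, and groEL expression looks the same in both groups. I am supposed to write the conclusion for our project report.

Most people would write that blood has no effect. But heating serum is itself a treatment, and tight replicates cannot reveal what it removed. It can erase a Wolbachia response in Aedes albopictus, though I must test whether bed bugs behave similarly.

I will split fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. With unfed bugs sampled in parallel, unheated versus unfed addresses blood feeding, while unheated versus heated isolates heating. Meanwhile, I will report no detectable change after a meal containing heat-inactivated serum.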